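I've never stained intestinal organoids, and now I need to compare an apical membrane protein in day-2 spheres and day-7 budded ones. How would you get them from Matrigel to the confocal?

I'd stain them as whole mounts, processing both ages together. Coat tips and tubes with BSA so they don't stick.

- Dissolve the Matrigel in cold Cell Recovery Solution for 30 to 60 minutes, using wide-bore tips.
- Let them settle, then fix in 4% PFA for 30 minutes.
- Permeabilize in 0.5% Triton for 20 minutes and block in 3% BSA with 0.1% Triton for an hour.
- Incubate with primary overnight at 4°C, then secondary, DAPI and phalloidin for three hours, washing thoroughly after each.
- Mount in fructose-glycerol with a spacer and take stacks at matched settings and depths.

The apical surface faces the lumen, so include ezrin to check antibody access, and cryosection if it fails. If the spheres collapse, fix both ages in Matrigel in chamber slides.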